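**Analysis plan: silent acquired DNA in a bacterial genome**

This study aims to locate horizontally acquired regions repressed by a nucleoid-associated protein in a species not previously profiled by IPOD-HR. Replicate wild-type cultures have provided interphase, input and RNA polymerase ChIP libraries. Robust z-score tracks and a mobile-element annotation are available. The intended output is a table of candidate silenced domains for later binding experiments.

Domains will be called in both directions, because silencer-bound DNA can be depleted from the interphase and would then escape any enrichment threshold. After conventional calling, we will multiply scores by −1, recalculate thresholds and repeat. Negative domains must show depletion against input before polymerase subtraction, which can produce artificial troughs at highly transcribed genes. Both classes must have low polymerase occupancy. To identify which class probably carries the silencer, we will test each separately for AT content and mobile elements using length-preserving permutations, before any filtering on composition.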